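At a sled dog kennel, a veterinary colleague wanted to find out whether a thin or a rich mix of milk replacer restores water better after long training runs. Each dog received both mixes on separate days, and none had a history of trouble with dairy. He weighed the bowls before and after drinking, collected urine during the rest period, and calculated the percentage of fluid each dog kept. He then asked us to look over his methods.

Taking intake minus urine as water kept assumes that faecal losses are negligible, or at least equal between mixes. A rich milk mix can break that assumption. Unabsorbed lactose holds water in the bowel, and hard exercise may worsen absorption. A dog could then urinate less and score better while losing more water overall. An uneventful history with dairy does not exclude this.

He should repeat the comparison and collect faeces after each mix, separately from urine, for at least four hours, watching for later diarrhoea. Each stool should be weighed promptly and a sample dried to find its water fraction. Water consumed is the mass drunk minus its solids, plus any other water taken. Retained water is then water consumed − urine − (faecal mass × water fraction) − evaporative losses, which in dogs come mainly from panting.

He should compare mixes within each dog, entering zero when no stool is passed, and show individual results. The human evidence is limited and may not transfer to dogs, so his own collections must decide the ranking.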